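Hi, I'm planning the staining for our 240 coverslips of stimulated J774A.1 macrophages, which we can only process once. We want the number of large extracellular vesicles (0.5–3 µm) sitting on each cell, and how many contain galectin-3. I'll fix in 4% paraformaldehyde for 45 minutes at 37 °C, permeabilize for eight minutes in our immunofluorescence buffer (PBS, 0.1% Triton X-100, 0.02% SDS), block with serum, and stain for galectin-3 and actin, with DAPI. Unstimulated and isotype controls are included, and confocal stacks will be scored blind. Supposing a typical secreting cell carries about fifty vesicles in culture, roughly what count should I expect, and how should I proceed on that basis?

You would count about fifty only if the vesicles present in culture stayed attached, survived processing and were visible with your stains. Their size is a modest concern, since confocal imaging resolves objects of 0.5–3 µm unless they are tightly clustered. Warm fixation should also preserve the cells well.

Survival is much less secure. Paraformaldehyde crosslinks proteins but leaves most lipids extractable. A cell withstands detergent because it has a dense, crosslinked protein interior, whereas a large vesicle may be little more than a membrane around dilute cargo, attached at a small contact. Your 0.1% Triton is several times its critical micelle concentration, and with SDS present, eight minutes could dissolve or detach such vesicles, or release their galectin-3. Protein-rich ones may survive preferentially, distorting the positive fraction as well as the total. The macrophages would still look excellent.

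Your controls would not reveal this. Unstimulated cells receive the same detergent, the isotype tests nonspecific binding, and blind scoring cannot recover missing objects. There is also a detection problem, because a vesicle with neither galectin-3 nor much actin would be invisible in your fluorescence channels.

I would therefore expect fewer than fifty, possibly only a handful. That rests on how detergents act on membranes, and any particular recovery figure would be a guess, so you cannot safely apply a correction factor.

With only one chance at these coverslips, the risk of erasing what you want to count is too high to process them yet. First run a small pilot on freshly stimulated spare cells, using a fixable surface label to follow the same fields live, after fixation and after staining. Compare your buffer with mild saponin and with no detergent, keeping Triton and SDS out of all washes and antibody solutions in those two arms. Then process the 240, with the surface label, using the condition that preserves the counts while giving access to internal galectin-3.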